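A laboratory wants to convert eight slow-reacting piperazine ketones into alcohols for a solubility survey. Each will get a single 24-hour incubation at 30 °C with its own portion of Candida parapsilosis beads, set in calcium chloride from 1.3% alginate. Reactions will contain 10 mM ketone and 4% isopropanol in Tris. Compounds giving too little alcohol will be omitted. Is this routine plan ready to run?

Model answer. Compounds will be kept or dropped according to yield, while the substance that solidifies the catalyst's carrier goes unexamined. Structural ingredients can affect catalysis too, most visibly in reactions that are far from finished when stopped. Calcium beads could thus cost the survey alcohols that this yeast can make.

The plan needs one change. For reasons still untested, fresh zinc-alginate beads of this yeast can convert sluggish ketones appreciably further, amine groups notwithstanding. Calcium's advantage lies in extended reuse, and none is planned. The laboratory should start with beads cured for 12 hours in chilled 2% w/v zinc chloride and washed three times in 50 mM Tris, pH 7.5. Because the evidence covers few substrates, it should run matched calcium beads alongside, check enantiomeric excess, and omit a compound only if both fall short.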